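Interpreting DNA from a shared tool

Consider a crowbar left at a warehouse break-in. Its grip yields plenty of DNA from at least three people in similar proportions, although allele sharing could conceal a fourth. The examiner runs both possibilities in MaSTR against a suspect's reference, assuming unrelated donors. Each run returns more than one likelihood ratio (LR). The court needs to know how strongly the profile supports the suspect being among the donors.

A real donor occupies the same mixture component at every locus. The calculation should therefore place the suspect in one position, multiply across loci, repeat for the other positions, and average. For three donors with whole-profile products P₁, P₂ and P₃, the answer is (P₁ + P₂ + P₃)/3. This is MaSTR's Overall LR, and it is the figure to report.

The labels invite a different choice, since Overall has been called "sub-sub-source" and the Simple LR "sub-source". However, Simple does not hold position constant, and for evenly mixed donors it can be orders of magnitude larger. If the crowbar carries three people's DNA but is modelled with four, an uninvolved person can be expected to score above 1 on Simple while remaining below or near 1 on Overall.

The examiner should confirm the installed version's definitions, repeat both runs, and disclose any conclusion that depends on the count. The inflation has been characterised only narrowly, so laboratories should measure it by running known mixtures at, below and above their true counts against donors and non-contributors.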